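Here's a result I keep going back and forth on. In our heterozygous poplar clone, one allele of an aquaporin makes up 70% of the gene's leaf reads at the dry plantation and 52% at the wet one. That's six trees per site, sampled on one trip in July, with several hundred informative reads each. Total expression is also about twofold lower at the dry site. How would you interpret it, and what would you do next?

My best bet is a cis-regulatory difference, with one allele more strongly repressed, but if you sampled one plantation after the other, site is confounded with collection time. Aquaporin expression often cycles daily, and alleles can respond differently to light, temperature or the clock within an hour or two. If the total halves, 52:48 becomes 35:15, so one allele falls by about a third and the other by about 70%. Drought is plausible, but two sites on one trip can't establish it.

- Check that the shift holds across individual trees and SNPs, and exclude reads that could come from related aquaporins.
- Plot ratios against collection order within sites. A flat trend doesn't exclude timing, so resample both simultaneously, morning and afternoon.
- Run allele-specific ddPCR on cDNA and genomic DNA. A 50:50 DNA ratio at both sites argues against copy number differences.
- Grow cuttings from both sites together, with six each watered, droughted and rewatered, sampling at one time of day with treatments interleaved and measuring water potential.

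A reversible shift would justify comparing the two promoters. If none appears, test heat and leaf age next.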